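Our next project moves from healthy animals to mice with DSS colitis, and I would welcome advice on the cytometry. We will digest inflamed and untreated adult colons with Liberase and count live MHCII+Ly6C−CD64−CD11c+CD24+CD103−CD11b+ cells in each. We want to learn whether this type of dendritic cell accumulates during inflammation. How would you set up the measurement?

Stain CD14 and CD26 together, keeping CD14 out of the dump. In healthy colon, your gate holds conventional CD14− dendritic cells, CD14+CD26+ dendritic cells and CD14+CD26− macrophages. Excluding CD14 would discard the second group.

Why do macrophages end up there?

They lack CD64, so they escape your exclusion. Their precursors are not established.

Whether inflamed colon shows this pattern is unknown, so inspect a few inflamed samples first. If the gate has negligible CD14+ cells while conventional macrophages stain well for CD14, keep it for that condition. Otherwise, count all three separately, as you should in your untreated controls.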